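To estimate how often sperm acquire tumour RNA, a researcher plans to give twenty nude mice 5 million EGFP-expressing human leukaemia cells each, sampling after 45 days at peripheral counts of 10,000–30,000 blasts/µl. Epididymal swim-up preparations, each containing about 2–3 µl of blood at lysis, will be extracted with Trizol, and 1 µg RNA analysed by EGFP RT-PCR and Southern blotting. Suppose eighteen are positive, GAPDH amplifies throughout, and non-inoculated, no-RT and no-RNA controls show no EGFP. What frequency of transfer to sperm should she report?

She should not report a transfer frequency. Eighteen of twenty preparations (90%) contained EGFP RNA, but it cannot be assigned to sperm.

The deciding question is whether the blood could supply the signal. At 10,000–30,000 blasts/µl, 2–3 µl puts 20,000–90,000 EGFP-expressing cells into each lysate. At roughly 5–10 pg per cell, that is about 0.1–0.9 µg of tumour RNA. Sperm contain at least a hundredfold less RNA per cell, so blasts could provide much of the microgram analysed. RT-PCR with Southern blotting can detect a handful of such cells, and nearly every sample would be expected to be positive even if transfer never occurred.

The controls do not resolve this. Non-inoculated mice have no blasts, the no-RT and no-RNA reactions exclude only DNA and reagent contamination, and GAPDH shows only that the RNA amplifies.

She should repeat the collection with perfused animals, purify the sperm, apply somatic cell lysis, and confirm that blasts are absent by microscopy and a sensitive human leukocyte marker assay before scoring EGFP.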